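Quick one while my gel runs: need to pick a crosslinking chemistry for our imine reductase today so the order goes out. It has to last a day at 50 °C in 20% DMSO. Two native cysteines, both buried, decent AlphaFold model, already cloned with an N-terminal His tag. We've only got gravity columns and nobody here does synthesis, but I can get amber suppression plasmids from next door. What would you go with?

I'd go with two engineered surface cysteines and a commercial bis-haloacetamide, such as ethylenebis(iodoacetamide). The thioether links should comfortably tolerate your conditions, and the buried cysteines will probably stay untouched. Order primers for three or four pairs, since stabilisation depends heavily on placement.

Choose positions with beta carbons about 8 to 12 Å apart, away from the NADPH and substrate cleft. Model the dimer, as imine reductases generally share their active sites between subunits, and include a pair across that interface.

Reduce with 1 mM TCEP, desalt into pH 8 buffer, and react 10 to 20 µM protein with two equivalents of linker for two hours at room temperature in the dark. Keeping it dilute limits oligomers, which you'd struggle to remove by gravity. Quench with DTT, desalt, and check by gel and ideally intact mass. Treat wild type alongside to catch native cysteine labelling, then compare activity after a day at 50 °C in 20% DMSO.

Add dibromo-m-xylene to the order as a cheap backup for closer pairs. Amber suppression with bromoethyl tyrosine opposite a cysteine is better if the native cysteines react and can't be replaced. It needs the matching synthetase, though, and you'd want the tag at the C terminus to avoid purifying truncated protein.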